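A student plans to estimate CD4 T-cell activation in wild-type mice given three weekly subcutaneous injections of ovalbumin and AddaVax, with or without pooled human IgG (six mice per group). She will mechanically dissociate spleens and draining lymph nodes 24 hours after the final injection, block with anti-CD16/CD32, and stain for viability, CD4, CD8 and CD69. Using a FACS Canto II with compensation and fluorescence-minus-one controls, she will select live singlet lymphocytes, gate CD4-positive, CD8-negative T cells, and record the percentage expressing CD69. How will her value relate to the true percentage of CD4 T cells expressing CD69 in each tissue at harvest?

Identifying T cells by CD4 without CD3 relies on nearly all CD4-positive, CD8-negative events in the lymphocyte gate being T cells. Mouse spleen and lymph nodes meet that condition well. Mouse monocytes, unlike human ones, generally lack CD4, although some dendritic cells and rare lymphoid tissue inducer cells carry it.

The size of that contamination is what matters. CD4 T cells make up roughly 15 to 25% of splenocytes and usually more of node cells, whereas CD4-bearing dendritic cells make up roughly 1% or less. Mechanical dissociation releases dendritic cells poorly, and the scatter and singlet gates remove many of the rest. As a rough illustration, if contaminants formed 2% of the gate and half expressed CD69, a true value of 10% would read as 10.8%. A shift of several points would require far more contamination than is likely, even after adjuvant.

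Human IgG could also form immune complexes and encourage nonspecific staining through Fc receptors. However, conventional CD4 T cells bear few such receptors, CD16/CD32 is blocked, and most receptor-rich cells fall outside the gate. Processing is similarly unlikely to alter CD69, since there is no warm enzymatic digestion and new surface expression takes an hour or more of warm stimulation. Ordinary prompt, cold handling preserves the harvest state.

Her value should therefore closely approximate the true percentage of CD4 T cells expressing CD69 in each tissue at harvest, in both groups, with any bias from non-T cells probably around one percentage point or less. Adding CD3 would tighten the definition but is unlikely to change the result, and the plan is sound as written.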